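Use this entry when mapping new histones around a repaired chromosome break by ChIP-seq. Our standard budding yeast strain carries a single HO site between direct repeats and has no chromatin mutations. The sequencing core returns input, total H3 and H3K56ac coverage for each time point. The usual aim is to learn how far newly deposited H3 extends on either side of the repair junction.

1. Prepare matched cultures with and without 25 mM nicotinamide, keeping it present from before reassembly until the final harvest. Sirtuins apparently clear H3K56ac before it builds up, even with the checkpoint on. Unless they are inhibited, expect little change per H3, however deeply you sequence.
2. Assay cleavage and repair in both cultures, then make libraries from closely spaced samples spanning product formation. Enrichment decays even with the drug.
3. Take both IPs from one chromatin batch and compute (H3K56ac IP/input)/(H3 IP/input) per window, relative to uncut cells. This accounts for changing nucleosome occupancy.
4. Display break flanks and uncut regions as separate tracks, and blot for phosphorylated Rad53. Treatment could affect distant acetylation or checkpoint signaling.
5. Score deposition where a brief, local gain appears under treatment. Use H3 recovery to score reassembly, because featureless untreated tracks cannot exclude it.
6. Pilot the timing by qPCR about 0.6 kb from the cut before ordering libraries. Support comes from just one break system, and fast removal is inferred from the drug's effect.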